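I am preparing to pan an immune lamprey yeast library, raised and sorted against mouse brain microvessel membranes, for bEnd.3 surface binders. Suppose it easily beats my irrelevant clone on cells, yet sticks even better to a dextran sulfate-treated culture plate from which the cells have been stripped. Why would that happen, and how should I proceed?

Stripping leaves extracellular matrix, where such pools can initially give roughly triple their recovery on cells. Your irrelevant clone cannot reveal that preference. Matrix might have carried over into the membrane preparation, or leftover dextran sulfate, DNA or debris might trap sticky clones, but neither explanation has been tested.

How much subtraction adds to cell selection alone is unmeasured, but use it here. In every round, including the first, rock the yeast on decellularized bEnd.3 matrix for two hours at 4°C, move the unbound yeast straight onto live cells, and record the fraction recovered from each surface.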